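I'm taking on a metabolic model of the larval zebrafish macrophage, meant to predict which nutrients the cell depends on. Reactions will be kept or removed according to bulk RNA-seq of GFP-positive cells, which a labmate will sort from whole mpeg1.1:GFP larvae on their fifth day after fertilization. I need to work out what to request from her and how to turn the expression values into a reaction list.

GFP-sorted cells from whole larvae at this age are a mixture of macrophages, other immune cells and skin/collagen cells. Using their combined RNA, I could build a pathway from enzymes that never share a cell.

So my first request is a purity count before library preparation. She should probe sorted cells by HCR for *mfap4*, against a differently colored mix of *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2*, with intact-larva and no-probe controls. I'll require 95% to show nothing but *mfap4*. If fewer do, we'll try breeding in red *mfap4* and keeping live singlets that express both reporters.

Can I count on that fixing it? I can't. It is a reasonable first attempt, but it may leave purity unchanged or exclude some kinds of macrophage. We'd need fresh counts and a search for macrophages among the GFP-only rejects.

With a passing sort, steady gates and those markers reviewed in the libraries, I'll map expressed enzymes to reactions. Without one, I'll build the model from macrophages identified in single-cell data.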